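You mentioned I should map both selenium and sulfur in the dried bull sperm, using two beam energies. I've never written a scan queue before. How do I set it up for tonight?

Queue all the selenium maps first, change energy once, then map sulfur, because the lower energy is absorbed more strongly and can shrink even dried cells. Ask your beamline scientist for a working queue to copy, and whether the energy change can run unattended.

1. Photograph isolated sperm and save their positions and focus. A box around 30 by 15 microns, suitably oriented, covers the head and selenium-rich midpiece.
2. Test settings on a spare cell, starting with 0.5 micron steps and dwells of 0.5 seconds for selenium and 50 milliseconds for sulfur. Shrinkage varies between setups and may not affect sperm, so map the spare twice for sulfur and shorten the dwell if its outline contracts.
3. Queue selenium at about 13 keV, including a standard and bare window. Save full spectra under unique filenames.
4. Add the change to about 4 to 5 keV, with any refocusing and position offset measured beforehand. Sulfur needs helium or vacuum for good sensitivity.
5. Repeat the positions, standard and blank with slightly larger boxes.
6. Total the time. These settings take about 17 minutes per cell, plus roughly 20% overhead and the energy change.

Run a tiny version of the whole queue on a spare cell, then watch the first real map finish before leaving. If the energy change needs staff, run selenium overnight and sulfur in the morning. Check the first 13 keV spectrum too, as a strong sulfur peak at 2.31 keV could save you the second pass.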